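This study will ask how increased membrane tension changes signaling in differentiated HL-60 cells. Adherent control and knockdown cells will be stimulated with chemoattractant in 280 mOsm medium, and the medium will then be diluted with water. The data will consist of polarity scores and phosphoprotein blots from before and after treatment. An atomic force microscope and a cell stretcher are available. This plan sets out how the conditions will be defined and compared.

The treatment dose will be chosen by tether force. In this system, the customary equal volume of water (140 mOsm) leaves polarity intact and force not detectably higher. At 70 mOsm, polarity is lost and force rises by about half, roughly doubling tension. Because findings are mixed across laboratories, we will test both doses in our cells.

1. Cantilevers will be coated for one hour in 2.5 mg/ml concanavalin A. Cells will be kept on fibronectin at 30°C in RPMI with 2% FBS and 10 nM fMLP.
2. We will approach at 1 µm/s, make contact at 100 pN for 5–10 seconds, retract 10 µm at 10 µm/s, and hold. Tether force F is the step at breakage. Only single tethers breaking within 15 seconds will count.
3. Starting volume V will receive V(C₀/C − 1) of water, where C₀ and C are the starting and target osmolarities. That means one volume for 140 mOsm and three for 70, with fMLP held constant. Controls will receive isotonic medium.
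4. The same cells will be measured before, just after and five minutes after addition.
5. Apparent tension will be calculated as T = F²/(8π²B), assuming a constant bending rigidity B of 2.7 × 10⁻¹⁹ J.
6. If 140 mOsm raises force, we will use it. If only 70 does, we will take the mildest effective dose after testing intermediate ones. If neither does, we will check the assay and try stretch.
7. Genotypes will be compared at baseline too, since different starting tensions can converge at 70 mOsm. Neither polarity nor Akt S473 phosphorylation will substitute for force, and Rictor knockdown blocks the Akt response even while tension rises.

Dilution changes more than tension, so we will repeat each signaling result with a 40% radial stretch on fibronectin-coated PDMS, using cells plated on pre-stretched PDMS as controls. Effects found with both treatments will be reported as tension responses.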